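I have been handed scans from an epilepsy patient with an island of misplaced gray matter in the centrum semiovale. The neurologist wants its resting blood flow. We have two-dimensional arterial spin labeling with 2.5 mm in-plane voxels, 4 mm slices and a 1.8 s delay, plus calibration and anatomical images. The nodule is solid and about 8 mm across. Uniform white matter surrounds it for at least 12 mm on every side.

Most voxels touching this nodule will also contain white matter, so a plain average would understate its flow. I need local regression on tissue fractions, and the question is which compartments belong in it.

For cortex or choroid plexus, I would include cerebrospinal fluid. Labeled water collects there, and a two-tissue fit pushes that signal into the neighboring gray matter. But that requires fluid within the fitting window.

A 5×5 window here extends about 6 mm from its center to each side, and about 9 mm to each corner. Even when centered on the nodule's rim, it stays inside the 12 mm of white matter. There is no fluid signal to misassign, and a third coefficient would have nothing to estimate.

I will use the ordinary two-tissue fit. After checking registration and that the nodule is labeled gray, I will solve ΔM = pGM·mGM + pWM·mWM by least squares in each window, using the fractions as predictors. Then I will calibrate the gray signal, mGM, with our standard single-delay equation and report the nodule's mean flow.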